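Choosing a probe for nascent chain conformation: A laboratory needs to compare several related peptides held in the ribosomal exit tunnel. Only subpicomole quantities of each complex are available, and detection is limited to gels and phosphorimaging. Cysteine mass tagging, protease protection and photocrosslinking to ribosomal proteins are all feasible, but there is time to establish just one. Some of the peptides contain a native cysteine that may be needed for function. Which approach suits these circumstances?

Cysteine mass tagging with PEG-maleimide is the best fit. It works on femtomoles of radiolabelled chain, and the shifted fraction is measured within each lane, so unequal yields matter little. A compact chain keeps more residues protected inside the tunnel.

The native cysteines can probably stay. Those within roughly 20 residues of the P site are usually too buried to react appreciably with 5 kDa PEG, so test each unmodified peptide first. If one labels, try serine or alanine and check function. If it is both exposed and essential, it may serve as a reporter itself, though only of accessibility at that position.

Place single reporters about 20, 25, 30, 35, 40 and 45 residues from the P site. Pellet the complexes to remove reductant, then label promptly with 1 mM reagent at pH 7.2 on ice, keeping magnesium present and sampling over two hours. Quench with excess DTT before denaturing, and quantify peptidyl-tRNA on neutral gels. Include a sample labelled in SDS for each construct, since an oxidised cysteine otherwise looks buried. Compare the position at which each peptide's labelling falls to half its own outer plateau. Plateaus differ between peptides and can be lower for extended chains, so raw percentages at one position can reverse the ranking.

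Protease protection is better if the sequences cannot be altered at all, though it can miss differences of a few residues. Photocrosslinking is preferable when the question is which tunnel proteins a residue contacts, but probe incorporation and low yields make it the slowest to establish.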